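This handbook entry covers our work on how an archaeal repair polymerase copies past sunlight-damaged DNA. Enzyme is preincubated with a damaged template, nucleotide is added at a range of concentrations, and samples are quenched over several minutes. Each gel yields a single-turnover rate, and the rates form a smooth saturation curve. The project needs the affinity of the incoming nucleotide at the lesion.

Every measurement here reports product, so binding remains unmeasured.

1. Record the midpoint as Km. Despite slow chemistry, it could be around ten times the net Kd, perhaps because an additional nucleotide stimulates incorporation.
2. Titrate nucleotide into active, fingers-labelled enzyme with excess dideoxy-primed DNA, beginning well below Km. This gives the net Kd without reaction.
3. Compare stopped-flow binding on blocked and normal primers, since blocking can change affinity.
4. Fit binding and product data jointly, adding activation only if simpler schemes fail. Its support comes from just one polymerase and mismatch.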